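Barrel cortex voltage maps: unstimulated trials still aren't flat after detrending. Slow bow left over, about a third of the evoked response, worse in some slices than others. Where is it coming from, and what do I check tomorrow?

The likeliest source is a detrending model that doesn't match the bleaching. Indicator and autofluorescence fade at different rates, so a line or single exponential leaves a bow, and their proportions vary between slices.

Tomorrow, I'd check these in order:

1. Average the raw blank trials for each slice and fit two exponentials. If that flattens blanks left out of the fit, the model was the problem. Fit by region, since labelling differs across layers.
2. Record a fluorescent slide with identical timing. A bow there points to lamp, LED or camera settling. Warm everything up, and start illumination earlier or gate it with a shutter.
3. Divide late frames by early ones. Paired bright and dark edges indicate movement, while broad ripples suggest a changing bath level. Secure the slice and steady the suction, briefly stopping perfusion to confirm.
4. Compare poor slices with an unlabelled one. Similar brightness and drift mean background dominates, so improve labelling. If you use dye, wash out the excess for longer.

Whatever the cause, a repeatable bow can be removed by alternating blank and stimulated trials at fixed intervals and subtracting each slice's smoothed blank average. Discard the first few trials, keep the response window out of any fit, and avoid aggressive high-pass filtering, which distorts the slow part of the response.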